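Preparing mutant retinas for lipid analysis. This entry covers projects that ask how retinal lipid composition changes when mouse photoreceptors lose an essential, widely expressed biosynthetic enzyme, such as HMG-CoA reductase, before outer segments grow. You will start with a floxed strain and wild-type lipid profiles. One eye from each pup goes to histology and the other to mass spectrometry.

1. Order the 219-kb BAC-Crx-Cre, and have the supplier confirm the construct. The similarly named 12-kb promoter line also deletes in the retinal pigment epithelium (RPE) and brain. With an essential enzyme, it risks whorled retinas and sick pups, whose lipids could reflect poor nutrition or RPE damage.
2. Make a tdTomato reporter cross. Photoreceptors should glow and RPE should not. Check bipolar cells, which express Crx and will be in your extract.
3. Mate Cre-positive flox/+ animals with flox/flox partners. If the loci are unlinked, expect one quarter mutants and one quarter Cre-negative flox/flox controls.
4. Stain sections for the enzyme, because the inner retina can hide its loss on a blot.
5. Harvest around postnatal day 9, since later samples may mostly reflect cell loss. Outer segments can fail even when layering and growth are normal.
6. Investigate whorls, low weight or misaligned teeth before submitting samples. The evidence favoring this driver comes from one gene pair, so check for deletion outside the neural retina in your own animals.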